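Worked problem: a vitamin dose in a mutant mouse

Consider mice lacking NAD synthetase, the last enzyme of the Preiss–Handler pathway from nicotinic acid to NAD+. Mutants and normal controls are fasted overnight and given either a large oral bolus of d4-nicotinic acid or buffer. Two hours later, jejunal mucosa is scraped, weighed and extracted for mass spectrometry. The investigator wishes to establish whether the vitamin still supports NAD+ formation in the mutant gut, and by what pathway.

All four deuterium atoms sit on the pyridine ring, a part of the molecule that the intestine can replace. Once nicotinic acid has become nicotinic acid riboside (NAR), BST1 can convert it to nicotinamide riboside (NR):

d4-NAR + unlabeled nicotinamide → unlabeled NR + d4-nicotinic acid

NR proceeds to NAD+ independently of synthetase. The vitamin has served as a ribose carrier, and an analysis confined to labeled NAD+ may overlook virtually its entire effect. The following procedure avoids that error.

1. Trace the ring through every plausible pathway, including exchanges, and predict the product's mass.
2. Retain buffer and dosed groups of both genotypes. Buffer controls are essential, because new unlabeled NAD+ is indistinguishable from what was already present.
3. Determine the absolute amount of each species from M+0 to M+4 per milligram of mucosa, corrected for natural isotopes. Redox cycling removes one deuterium, so retained rings appear largely at M+3.
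4. For each genotype, compute Δ = mean(dosed) − mean(buffer) and its confidence interval for unlabeled, labeled and total NAD+.
5. Decide from Δtotal whether the pool grew. This is the decisive step, and it holds even when no label is detected.
6. Examine NAR, NR and nicotinamide isotopologues in those extracts to find where the label leaves.

Normal mice should show a largely labeled increment, which validates the tracer. In mutants, exchange is supported when ΔM+0 accounts for Δtotal and both labeled NAR and unlabeled NR accumulate. An unlabeled increment alone could also reflect diminished consumption. Conversely, labeled nicotinamide can enter by exchange and resemble ring retention.

This interpretation has a narrow experimental basis. With a Km for NAR near 2.5 mM, BST1 probably contributes most where it is plentiful and NAR builds up, so other organs and dietary intakes need separate testing. Proof of its role requires the increment to vanish in animals lacking both enzymes.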